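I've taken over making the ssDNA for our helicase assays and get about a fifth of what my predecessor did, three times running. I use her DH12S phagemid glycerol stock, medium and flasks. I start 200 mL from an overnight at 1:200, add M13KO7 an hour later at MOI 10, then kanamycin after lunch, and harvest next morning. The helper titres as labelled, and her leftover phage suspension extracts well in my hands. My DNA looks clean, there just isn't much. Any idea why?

You're most likely infecting too early. An hour after a 1:200 dilution, the culture is probably below OD600 0.05. With DH12S and M13KO7, yield tends to follow the number of cells initially infected, and neither overnight growth nor extra helper makes up the difference. Cells barely out of lag also have few of the F pili that M13 needs, so some can escape infection and then be stopped by the kanamycin. Both would give you clean DNA, just less of it.

Next time, go by density. Grow the full 200 mL at 37 °C to OD600 about 0.6, probably three to four hours, and add helper at MOI 3 to 5, which is roughly 3 to 5 × 10¹¹ pfu. Leave it for 30 minutes with little or no shaking, then shake normally. Add kanamycin to 50 to 70 µg/mL at 60 to 90 minutes after infection, and harvest 16 to 18 hours later, without diluting. Use warm medium, because chilled cells lose their pili.

Early infection works in some labs, so run your current timing beside this in two 25 mL cultures at the same MOI and compare ssDNA yields on a gel. Just before adding kanamycin, also plate dilutions on ampicillin with and without kanamycin. Similar counts mean that most cells were infected, whereas far fewer colonies on the double plate mean that they weren't. Even a fully infected culture can yield poorly if it was sparse at infection.

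If infection is poor even at the right density, suspect that the stock has deteriorated or lost its F′, particularly if it has been thawed repeatedly. Streak it out and test three colonies, or retransform fresh DH12S.

If infection is good at that density but the yield stays low, look at your PEG step, which her leftover suspension has probably already been through and so doesn't test. Use 4% PEG 8000 and 0.5 M NaCl for an hour on ice, spin at 10,000 g for 20 to 30 minutes, and rinse the bottle wall when resuspending. Titre ampicillin-transducing particles before and after to see whether you're losing them.

If her notebook is around, check her starting dilution too. An hour's wait makes much more sense after a heavier inoculum.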